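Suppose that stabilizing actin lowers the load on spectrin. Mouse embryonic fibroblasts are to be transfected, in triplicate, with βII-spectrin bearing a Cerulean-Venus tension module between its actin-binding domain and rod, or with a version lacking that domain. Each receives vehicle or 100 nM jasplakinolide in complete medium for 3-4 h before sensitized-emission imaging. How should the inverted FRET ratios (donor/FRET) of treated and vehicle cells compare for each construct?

I'll start with the direction of the readout. Load on the module reduces transfer from Cerulean to Venus, which raises donor/FRET. If stabilizing actin relieves that load, transfer recovers and the ratio falls. The construct without the actin-binding domain lacks the anchor needed to pull across the module, so it should already be relaxed and have little load to lose.

I do wonder whether the drug could cause cleavage, since spectrin is a substrate for calpains and caspases. A cut between the fluorophores would abolish transfer and raise the ratio, opposing the predicted change. A cut in the rod could unload an intact module and mimic it. Either would have to affect a substantial share of the sensor, specifically in treated cells. At 100 nM for 3–4 hours in complete medium, I expect actin reorganization without widespread apoptosis, so that seems unlikely in cells that remain attached and spread. An anti-GFP blot could settle it if the cells looked unhealthy.

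I also consider whether jasplakinolide-induced actin aggregates could crowd the sensor enough to add transfer between molecules. The truncated control would not fully capture this, because it cannot bind actin in the same way. However, the fluorophores of different molecules would need to come within about 10 nm across much of the measured signal. At this modest dose, with endogenous spectrin diluting the sensor, I expect any such effect to be mostly confined to recognizable bright puncta.

On the stated supposition, I expect the full-length sensor to give a lower donor/FRET ratio with jasplakinolide than with vehicle, moving toward the unloaded value. The version lacking the actin-binding domain should give a low ratio that is essentially the same in treated and vehicle cells.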